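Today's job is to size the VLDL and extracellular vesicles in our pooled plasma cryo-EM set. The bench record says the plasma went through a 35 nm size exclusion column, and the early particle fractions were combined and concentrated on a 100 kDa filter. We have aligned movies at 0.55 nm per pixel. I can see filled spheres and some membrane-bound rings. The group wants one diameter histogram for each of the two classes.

Does the filter matter here? It would if whole plasma had gone onto it, since the retained protein makes a grainy background that hides LDL and hampers detection. But the column came first and removed that protein. It also depleted LDL, which nobody has asked me to measure. I can proceed normally. I will classify filled spheres of roughly 30–80 nm without a bilayer as VLDL and bilayer-bounded particles as vesicles, fit circles, check the picks against manual annotations and plot both histograms. No extra cleanup or masking control is needed.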